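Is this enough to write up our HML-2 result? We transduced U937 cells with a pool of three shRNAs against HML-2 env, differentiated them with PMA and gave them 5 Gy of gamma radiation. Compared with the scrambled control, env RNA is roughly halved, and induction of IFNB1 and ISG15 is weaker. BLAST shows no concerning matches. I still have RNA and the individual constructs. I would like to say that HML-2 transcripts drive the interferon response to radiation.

The usual argument runs from a clean search and a lowered target straight to the phenotype, but it assumes that other endogenous retrovirus (ERV) families stayed put. Even distant families can fall. ERV double-stranded RNA stimulates interferon and NF-κB, which can activate ERV promoters, so removing one source might quiet the rest. BLAST cannot see that. The evidence for such spread is narrow and feedback is unproven, so check your own cells.

1. Pick about five other families that are expressed or radiation-inducible in your U937 cells. Above all, include distant ones with no hairpin match. Without expression data, begin with HERV9NC, HERV4 and HERVK3.
2. Align and cluster each family's copies, put primers in each cluster's least variable stretch, and verify that they cannot amplify HML-2.
3. Run these assays alongside env for each hairpin separately, with and without irradiation. Include no-reverse-transcriptase wells.
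4. Subtract the mean reference gene Ct from each family's Ct, then subtract the same difference for the matching scrambled control. This is ΔΔCt, and the fraction remaining is 2^(−ΔΔCt). A family is spared only if its confidence interval rules out a drop you would care about.
5. If others decline, write that the weaker response accompanied reduced expression of several ERV families after HML-2 targeting. HML-2 could start the effect while supplying little of the active RNA. If they hold, claim specificity among those tested.

To examine double-stranded RNA, immunoprecipitate it and measure each affected family relative to input. Use strand-specific reverse transcription too, since antisense env can outnumber sense severalfold and ordinary assays merge them.

You could also block interferon or NF-κB signaling in control cells and restore it in knockdown cells. Feedback predicts that the other families will fall and rise, respectively, although this test is unvalidated. Matching results from separate hairpins argue against off-target silencing but leave feedback open.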